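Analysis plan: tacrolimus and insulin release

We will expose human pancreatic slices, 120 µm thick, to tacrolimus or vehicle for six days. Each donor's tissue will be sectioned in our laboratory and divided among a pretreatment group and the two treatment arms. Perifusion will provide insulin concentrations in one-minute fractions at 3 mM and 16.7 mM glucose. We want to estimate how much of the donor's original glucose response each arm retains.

The natural choice would be to perifuse the pretreatment group straight after sectioning. However, cutting temporarily weakens the glucose response, and a few hours of washing do not appear to restore it. That small denominator would inflate retention in both arms and could make drug-impaired slices look intact.

All slices will therefore spend about 24 hours in drug-free medium with protease inhibitors, on coated gas-permeable dishes at 30 °C. Only then will we run the pretreatment group, with normal preincubation and washout, and begin dosing the others.

We will divide each fraction's insulin by mean basal insulin and integrate this stimulation index over the high-glucose period. Retention will equal the final area divided by the same donor's rested pretreatment area. The drug effect will be judged against that donor's vehicle arm. We will also report absolute secretion, because basal leakage lowers the index.

Support for the 24-hour interval is limited. Where tissue allows, adjacent slices will be run on the sectioning day to check recovery, but these runs will not enter the retention calculation.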